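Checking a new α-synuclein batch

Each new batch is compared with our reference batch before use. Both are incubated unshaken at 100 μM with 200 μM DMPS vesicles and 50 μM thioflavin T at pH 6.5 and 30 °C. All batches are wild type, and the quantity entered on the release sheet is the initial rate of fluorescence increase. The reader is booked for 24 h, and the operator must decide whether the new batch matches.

Keep the one-day run and compare the slopes as usual. Recording for 400–600 h matters when ranking variants whose delayed rises could overturn the early order. This check concerns wild type's initial rate, which later changes cannot alter.

1. Run both batches in replicate on one plate at a fixed, nonsaturating gain, so that the signals are comparable.
2. Subtract protein-free blanks and fit the same early linear interval, because including the plateau lowers the slope.
3. Release the batch if its rate lies within the reference's usual variation, since smaller differences are indistinguishable from assay noise.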